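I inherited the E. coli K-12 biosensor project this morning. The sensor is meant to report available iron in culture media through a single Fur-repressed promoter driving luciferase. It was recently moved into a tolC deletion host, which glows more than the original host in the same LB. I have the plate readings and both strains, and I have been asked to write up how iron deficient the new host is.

I first need to establish whether it is deficient at all. TolC exports enterobactin, so losing it could affect both iron supply and the envelope. In *V. cholerae* lacking efflux in LB, high *hutA* comes from CpxR while other Fur targets hold steady. I cannot assume that for *E. coli*, so I need to check my promoter's other regulators.

Spiking in iron is tempting, but iron can shut down Cpx, just as blocking siderophore synthesis can. Less light would settle nothing.

I'll measure *fepA*, *entC* and *fhuF* alongside the sensor promoter, dividing new host by old for each. Then I'll repeat with *cpxR* deleted from both hosts, following *cpxP* as well. An hour in roughly 130 µM dipyridyl, with and without equimolar iron, will check responsiveness in all four strains.

If several targets remain raised without CpxR, I can report Fur derepression. If only the sensor rises and that needs CpxR, I'll report Cpx induction with no evidence of shortage in LB, and recommend another promoter.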